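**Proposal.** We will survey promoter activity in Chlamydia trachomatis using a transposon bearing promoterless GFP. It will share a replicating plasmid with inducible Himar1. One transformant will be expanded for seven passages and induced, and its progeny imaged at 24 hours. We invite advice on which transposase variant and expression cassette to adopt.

**Review.** The schedule assumes that an uninduced activity stays silent for weeks. Suppressed processes usually continue at some rate, and their effects mount. A chloride channel mutated to hold one gate open, for instance, still closes it often enough to bias measurements.

Here, occasional early transposition could wreck donors and essential genes in every generation. That probably explains why hyperactive C9 gives either no Chlamydia transformants or short-lived ones. With it, you could lose the line before imaging anything.

Please specify the most active enzyme this host can maintain, starting with E137K under combined tet promoter and theophylline riboswitch control. Budget for seven selective passages alongside an empty-vector strain to confirm stability, and compensate for the lower activity by inducing more cells.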